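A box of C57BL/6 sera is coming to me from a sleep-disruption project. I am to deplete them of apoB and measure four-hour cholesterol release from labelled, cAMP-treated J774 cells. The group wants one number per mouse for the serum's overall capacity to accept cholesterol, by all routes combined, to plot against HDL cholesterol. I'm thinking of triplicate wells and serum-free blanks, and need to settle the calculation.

I would need untreated wells too if the group wanted to say something about ABCA1. With this serum, cAMP adds only two percentage points or less, so the treated total can't stand for that transporter. But their question covers all routes combined, and efflux that occurs without cAMP belongs in the answer. The total is the right measurement. I'll keep my layout, calculate 100 × medium counts / (medium + cell counts), subtract the blank and average the triplicates. Each mouse's value goes to the group as total efflux capacity.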